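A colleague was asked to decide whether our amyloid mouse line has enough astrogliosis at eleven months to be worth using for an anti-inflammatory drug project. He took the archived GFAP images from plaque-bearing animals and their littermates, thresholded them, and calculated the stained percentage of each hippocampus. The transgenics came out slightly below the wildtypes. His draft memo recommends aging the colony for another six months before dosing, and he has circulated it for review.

Size-filter his existing masks before postponing anything. GFAP loss between plaques can outweigh gains around them, so his percentage may conceal the very response the drug would target. Keep connected objects of at least 1400 µm², first confirming on pilot images that this retains clusters and drops most single astrocytes. For each mouse and hippocampal subregion, express summed retained area as a percentage of summed region area, and tabulate it beside unfiltered coverage. Higher clustered coverage would suggest that focal gliosis is already present. Such reversals are not seen everywhere, so he should check the masks against the original images.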